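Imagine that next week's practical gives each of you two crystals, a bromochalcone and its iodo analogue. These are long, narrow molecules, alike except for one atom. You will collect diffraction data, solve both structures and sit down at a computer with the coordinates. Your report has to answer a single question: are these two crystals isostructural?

A perfect score won't answer that. Mercury can match its usual fifteen molecules inside one double layer, however the next layer sits. XPac can announce three-dimensional similarity having matched only every other molecule. So run both, and ask Mercury for twenty, or thirty if you're still inside the double layer. That's a serviceable recipe for chalcones, but those numbers carry no guarantee, so use your eyes. Has XPac included every molecule? Is the overlay complete, and does it hold beyond the double layer? When both answers are yes, write "isostructural".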